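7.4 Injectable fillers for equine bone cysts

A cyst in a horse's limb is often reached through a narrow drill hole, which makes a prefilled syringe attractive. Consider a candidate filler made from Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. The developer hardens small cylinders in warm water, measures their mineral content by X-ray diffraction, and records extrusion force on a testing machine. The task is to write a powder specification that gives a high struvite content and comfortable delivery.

Grinding usually makes a solid react more readily, but a glycerol paste must also import its water. Struvite requires six waters of crystallisation, whereas its competitor, dittmarite, requires one. Reducing the powder to a few micrometres can almost abolish struvite in favour of dittmarite while consuming no more Mg3(PO4)2. Narrower pores and a rapidly set surface are the likely causes, and small specimens are not exempt.

The specification should therefore begin with coarse powder. Crushed material is sieved below 355 µm and dry-milled for around an hour to a median near 13 µm, verified by laser diffraction in isopropanol.

Delivery is improved by mixing sizes. Uniformly fine powder may roughly double the force, whereas replacing a quarter of the coarse Mg3(PO4)2 with fines can more than halve it, probably through better packing. The fines are milled separately in ethanol to 3–4 µm and dried. Candidates are compared by plateau force in the surgical syringe, at constant salt content and loading, such as 20% of powder mass and 2.95 g/mL. Fines aid cohesion at the expense of struvite, so the smallest workable proportion is adopted.

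Cylinders are analysed by Rietveld refinement at three and seven days. Because bound water adds mass, conversion is expressed in terms of magnesium, using the weight fraction of each phase:

P = struvite/245.4 + dittmarite/155.3 + newberyite/174.3

R = residual Mg3(PO4)2/262.9

Conversion = P/(P + 3R)

Finally, both force and phases are measured again after storage. Force can climb severalfold within a month, and dittmarite may appear later. Drying the ingredients and excluding moisture may slow this.

These rules have a narrow basis and should be confirmed on each recipe. Milling also alters crystallinity, sizes above 13 µm are untested, and water-mixed cements lie outside their scope. A higher struvite content has not been shown to improve healing.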